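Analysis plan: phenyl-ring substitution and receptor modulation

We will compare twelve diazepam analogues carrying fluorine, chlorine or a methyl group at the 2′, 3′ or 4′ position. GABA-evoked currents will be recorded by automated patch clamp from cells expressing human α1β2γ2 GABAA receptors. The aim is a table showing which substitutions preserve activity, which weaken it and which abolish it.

No analogue will be scored as inactive from its standard curve. At this receptor, some 4′-halogenated benzodiazepines do little alone but lower the current by roughly 25–40% when flumazenil is present.

Every apparently inactive analogue will therefore be run from 0.96 to 3000 nM, with and without 3000 nM flumazenil, in at least four independent experiments. Each concentration will be pre-applied without GABA, then applied with GABA near EC10. In the antagonist arm, both solutions will contain flumazenil. We will verify blockade of diazepam, normalise each arm to matched vehicle runs, and look for currents below the GABA-plus-flumazenil baseline.

Any drop will be followed up in the same cells with GABA alone, then added flumazenil, then flumazenil plus 3000 nM analogue. Time-matched wells receiving flumazenil without analogue will correct for rundown. Confirmation requires a final current clearly below both earlier readings.

The table will list confirmed drops as "inhibition in the presence of flumazenil", with no site assigned. Only analogues with two flat curves will be entered as "no detectable modulation under these conditions".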